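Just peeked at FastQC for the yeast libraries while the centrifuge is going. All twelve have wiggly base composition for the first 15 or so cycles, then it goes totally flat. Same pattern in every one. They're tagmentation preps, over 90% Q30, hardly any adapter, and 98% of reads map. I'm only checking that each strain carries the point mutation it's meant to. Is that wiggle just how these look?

Yes, that's just how tagmentation libraries look. Tn5 prefers certain sequences at its insertion site, and since every read starts at one, you see that preference over the first 15 or so bases. FastQC often flags it, but those are real genomic bases, so there's no need to trim them.

Go ahead and open the BAMs in IGV at each mutation. With 20 or so reads covering the site, expect nearly all to carry the change in a haploid, or about half in a heterozygous diploid. Loading all twelve together makes any strain swaps easy to spot.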